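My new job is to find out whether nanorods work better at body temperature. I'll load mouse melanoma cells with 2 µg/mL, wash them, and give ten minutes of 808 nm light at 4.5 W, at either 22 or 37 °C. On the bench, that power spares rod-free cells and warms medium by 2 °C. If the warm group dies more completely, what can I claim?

I'd be letting a control from one temperature vouch for another. Yet a warmer start brings everything closer to heat injury, including injury from sources that were previously negligible.

Here that source is the beam itself, which probably heats the cell layer beyond what the medium shows. Its damage would fall on the warm group and inflate the apparent benefit of the rods. I could claim more killing, but couldn't say that the rods caused it.

Rod-free cells may withstand only a fifth to a third as much power at 37 °C, so I expect 4.5 W to hurt them. I'll titrate them warm, from 0.5 W upwards in half-watt increments, checking viability and counts a day later. Then I'll compare temperatures below the first harmful power, with untreated, laser-only, rod-only and combined wells at each.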